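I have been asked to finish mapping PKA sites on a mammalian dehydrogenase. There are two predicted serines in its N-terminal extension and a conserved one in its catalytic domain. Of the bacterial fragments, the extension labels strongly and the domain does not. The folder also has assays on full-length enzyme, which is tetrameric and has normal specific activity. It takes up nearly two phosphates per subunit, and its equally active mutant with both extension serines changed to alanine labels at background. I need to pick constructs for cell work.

Do I believe the blank catalytic domain? I would hesitate if the isolated bacterial fragment were my only evidence. Such a piece can misfold and hide a perfectly good site, and I would then try shorter pieces nested around the conserved serine, however bright the extension was.

Here, though, that serine has already been offered to PKA in the complete, assembled, active enzyme. The domain is evidently folded, and any distant docking surface is present. The wild type labels, so the reaction works, and removing the two extension serines removes the signal without harming activity. Those two residues account for the phosphate. Cutting up the domain might expose its serine, but that would tell me little about the real enzyme.

I will go ahead with the extension. I will make each single alanine mutant to establish its share of the labeling, then take the wild type, the singles and the double into cells and compare phosphorylation after stimulating PKA. My report will say that the catalytic serine was not detectably phosphorylated in folded enzyme under these conditions. No further fragments are needed.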